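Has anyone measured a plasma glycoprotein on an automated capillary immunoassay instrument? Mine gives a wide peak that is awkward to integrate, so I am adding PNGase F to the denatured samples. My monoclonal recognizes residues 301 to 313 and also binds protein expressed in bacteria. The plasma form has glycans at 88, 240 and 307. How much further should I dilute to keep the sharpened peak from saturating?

Hold off on diluting, because your peak could disappear. PNGase F leaves aspartate at 307, inside your epitope, whereas the bacterial protein has asparagine there. An antibody that needs no sugar may still reject that change, in a capillary just as on a membrane.

This is sparsely documented, so test your own antibody. Run mock, EndoH and PNGase F samples at equal dilution, and probe duplicates with an antibody binding far from any glycan. EndoH may preserve recognition, though complex glycans will not shift. If only the second antibody sees the PNGase F product, quantify with that one.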